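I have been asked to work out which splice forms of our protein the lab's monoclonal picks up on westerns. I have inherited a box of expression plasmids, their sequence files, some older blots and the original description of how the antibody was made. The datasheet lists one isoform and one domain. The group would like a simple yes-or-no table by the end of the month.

The tempting first move is to write yes beside the listed isoform, or beside everything with the listed domain. The first shortcut misses identical proteins filed under other names, along with proteins sharing part of a tail. The second overcounts if the immunogen ran into alternatively spliced sequence and the antibody binds there.

So I will translate the plasmids, match their old names to current entries and collapse duplicates. The essential job is then to align each protein against the immunogen from its first residue to its last, splitting it wherever the set of isoforms sharing it changes. Complete matches get "expected," and partial matches get "possible."

To settle those, I will express tagged versions separately beside an empty vector, then probe one membrane with the monoclonal and an anti-tag antibody from another species in two fluorescence channels. A band with only tag signal means expressed but unrecognized. The segment found in all positives and no negatives becomes my likely epitope. That remains an inference, and folding or modification could fool me.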